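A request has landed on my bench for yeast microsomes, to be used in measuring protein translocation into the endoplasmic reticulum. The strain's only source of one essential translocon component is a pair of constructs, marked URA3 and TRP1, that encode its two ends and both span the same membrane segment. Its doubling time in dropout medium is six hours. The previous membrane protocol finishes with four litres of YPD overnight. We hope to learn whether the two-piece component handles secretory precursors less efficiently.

I need these membranes to contain only the two-piece component, and keeping the cells alive will not ensure that. The duplicated membrane segment could let the constructs recombine into an uninterrupted gene. Such cells could abandon one plasmid, outgrow their neighbours in YPD and contribute normal translocons, shrinking the defect I measure.

So my main change is to omit uracil and tryptophan throughout, from the maintenance plate to the four-litre culture. One rich overnight may be enough to bring intact protein back, whereas unbroken selection can keep it below detection.

I will use synthetic glucose medium at 30°C. Each stage takes the doubling time multiplied by log2(final OD/initial OD), so 0.1 to 0.8 needs eighteen hours, provided that is still log phase. Extra yield must come from extra volume. The full-length control will carry both markers and share the medium.

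This behaviour is sparsely documented, and a recombinant holding both markers would survive my selection. Every microsome batch will therefore be blotted against both ends, beside the control, and binned if the intact component appears.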